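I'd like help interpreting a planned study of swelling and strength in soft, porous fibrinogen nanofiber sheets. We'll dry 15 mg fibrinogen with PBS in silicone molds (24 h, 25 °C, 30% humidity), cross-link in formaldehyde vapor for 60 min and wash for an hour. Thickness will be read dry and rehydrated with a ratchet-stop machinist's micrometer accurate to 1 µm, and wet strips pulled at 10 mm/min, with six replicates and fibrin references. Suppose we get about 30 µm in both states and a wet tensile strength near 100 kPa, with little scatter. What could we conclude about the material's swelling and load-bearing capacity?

Both of your conclusions depend on thickness, so consider what the micrometer does while reading it. A ratchet typically slips at roughly 5 to 10 N. Over a face about 6.5 mm across, that gives roughly 150 to 300 kPa. For this to be harmless, your sheet would need a compressive modulus of several megapascals, whereas a wet, porous protein network is more likely in the range of kilopascals to hundreds of kilopascals. The closing pressure even exceeds your apparent tensile strength. It will very likely expel water and collapse the pores, while compressing the stiffer dry sheet much less.

Reading 30 µm in both states is therefore what you could get by pressing about the same amount of protein into a compact layer, even if the free sheet swelled severalfold. Cross-linking might really limit swelling, but this measurement cannot tell you so. Low scatter offers no reassurance, because the ratchet applies much the same force every time, and the 1 µm accuracy describes only the gap between the faces.

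The error then carries into strength, which is breaking force divided by width and thickness. If the unloaded wet thickness were, for illustration, 150 µm, your 100 kPa would really be 20 kPa, and the modulus would fall by the same factor. The fibrin references will not cancel this, since fibrin can compress and lose water to a different degree.

You could not conclude that the material resists swelling, and 100 kPa would be an upper estimate of its wet strength, quite possibly severalfold too high. What survives is the breaking force per unit width, about 3 N/m, or 30 mN for a 10 mm strip. Report that, and measure thickness without contact, dry and submerged in PBS, using optical coherence tomography or a calibrated side view. Then recalculate swelling and stress from those values.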